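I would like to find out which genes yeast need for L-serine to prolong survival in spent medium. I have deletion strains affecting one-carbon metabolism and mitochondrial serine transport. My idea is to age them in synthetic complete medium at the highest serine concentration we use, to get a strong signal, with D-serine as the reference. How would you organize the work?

Start with a dose series in the parent strain, because a single high concentration can mislead you about both the reference and the genes.

1. Run untreated cultures and each isomer at 5, 10, 20 and 30 mM. Expect D-serine to do nothing detectable at 5 mM but to give a benefit, smaller than L-serine's, from 10 mM upward. Support for that threshold is limited to one strain and medium.

2. Estimate all three pairwise differences in mean lifespan, with confidence intervals, and find a dose where only L-serine works. Decide from survival itself. D-serine can be active while failing to replace the nutrient and, at 10 mM, leaving pH unaltered.

3. Test your deletions at that dose, each against its own untreated cultures, since some already live longer. The low-dose benefit should require SHM1, SHM2, MTD1 and the putative transporter gene FSF1.

4. Repeat at the higher doses. The need for FSF1 fades as serine rises, so your original design could miss it.

5. Confirm that glucose restriction still extends each mutant's lifespan, showing that it remains capable of living longer.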